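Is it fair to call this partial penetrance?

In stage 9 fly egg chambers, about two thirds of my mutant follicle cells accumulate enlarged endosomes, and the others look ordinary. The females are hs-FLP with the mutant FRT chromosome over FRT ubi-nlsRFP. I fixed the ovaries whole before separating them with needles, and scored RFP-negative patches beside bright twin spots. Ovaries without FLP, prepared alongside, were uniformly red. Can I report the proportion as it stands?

Yes. Misleading mixtures can arise from stage 6 onward when clones are labelled through actin-Gal4 and tub-Gal80, because GFP can leak in non-mutant cells. Your marker is driven directly by the ubiquitin promoter, so that stage limit is irrelevant. Your twin spots and uniformly red controls also support these being real clones.

Report the affected proportion at stage 9 beside that of neighbouring wild-type cells, with uncertainty calculated across females. You can then investigate the usual explanations, such as protein perdurance or a partial requirement for the gene.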